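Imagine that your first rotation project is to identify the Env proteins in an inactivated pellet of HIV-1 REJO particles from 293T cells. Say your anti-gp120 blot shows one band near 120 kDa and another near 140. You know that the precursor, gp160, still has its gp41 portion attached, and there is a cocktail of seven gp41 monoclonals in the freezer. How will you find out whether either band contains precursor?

Run a second gp41 blot in parallel, using 2F5 at 2 µg/ml. Here is why. With these particles, the cocktail gives you strong free gp41 and leaves both of your bands blank, which tempts you to call them both gp120. But 2F5, which binds gp41 just outside the membrane, weakly stains the upper one. How much of that band is precursor remains unsettled. So don't let the cocktail's blank decide the matter. Look for the faint 2F5 signal, and treat the upper band as probably containing gp160.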